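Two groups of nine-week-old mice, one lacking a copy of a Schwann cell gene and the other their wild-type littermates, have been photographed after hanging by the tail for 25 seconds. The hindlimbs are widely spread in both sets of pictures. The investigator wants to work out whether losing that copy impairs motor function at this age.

Write a mouse's hindlimb angle at time t as A(t) = S − C(t), where S is its starting spread and C is the closure since then.

In most wild types, C stays small for six minutes. In mild neuropathy, it can also stay small for the first minute or two before growing. At 25 seconds, both groups therefore give A ≈ S, and photographing more mice cannot reveal closure that has yet to begin.

It follows that observation must last longer. Rests might reset C, so record six consecutive minutes of suspension, with ethical approval, a fixed support, an abdominal view and a stopping rule for distress. Using preset landmarks and concealed genotypes, average each animal's angle over 1–2 minutes to obtain E and over 4–5 minutes to obtain L.

Because L contains the accumulated closure, it is the primary comparison between genotypes. Because E ≈ S, the difference L − E estimates −C.

The timing is not established for this line, so plot A by minute. Attributing closure to neuropathy requires corroboration by nerve conduction and rotarod.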